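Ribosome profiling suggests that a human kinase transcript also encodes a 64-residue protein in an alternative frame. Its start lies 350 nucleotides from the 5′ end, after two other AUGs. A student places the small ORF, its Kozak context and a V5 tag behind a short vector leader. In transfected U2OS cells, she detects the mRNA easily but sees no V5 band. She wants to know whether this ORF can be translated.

**Why does the empty lane leave her question open?**

Her plasmid omits nearly all the native leader. That seems helpful because it eliminates two competing AUGs, but the omitted sequence may promote recognition of her start codon by more than those AUGs cost. Without it, ribosomes may scan onward and make too little protein to detect.

**What should she build and measure?**

She should compare her original with two constructs restoring all 350 nucleotides, one unchanged and one with both upstream AUGs mutated. She should measure microprotein and mRNA, and verify any band with a start-codon mutant. To test skipping, she can tag the product of a downstream AUG in another frame, keeping 3′ sequences identical. More downstream product and less microprotein at similar mRNA levels indicate a missed start. These checks matter because nobody knows how widely the effect holds.

**Could she rank the constructs in an extract to save time?**

No, she needs plasmid-transfected cells. The long leader can win clearly with DNA, win narrowly with transfected mRNA, and lose in cell-free translation.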